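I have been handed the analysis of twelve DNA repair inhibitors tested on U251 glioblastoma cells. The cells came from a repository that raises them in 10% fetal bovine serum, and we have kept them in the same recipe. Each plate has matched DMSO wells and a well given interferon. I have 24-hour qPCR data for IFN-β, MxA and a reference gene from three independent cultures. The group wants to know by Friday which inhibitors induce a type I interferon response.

Before I divide by the DMSO wells, I should ask whether they represent resting cells. They might not if the cultures had been fed human platelet lysate, which can itself activate IRF3 and raise IFN-β and MxA in glioblastoma cells. A compound adding signal S to baseline B gives a fold change of 1 + S/B, so a stimulated control could hide a hit. In that situation I would move cells into fetal bovine serum (FBS) and compare baselines between the media.

These cells, however, were raised in FBS and have stayed there. They have no lysate exposure to recover from, so I can use the ordinary analysis.

For each sample, I will subtract the reference Ct from the target Ct to get ΔCt. Subtracting the matched DMSO ΔCt gives ΔΔCt, and the fold change is 2^(−ΔΔCt). I will confirm that added interferon raised MxA, run the statistics on ΔΔCt values across the three cultures, and report the inhibitors that raise the transcripts consistently.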